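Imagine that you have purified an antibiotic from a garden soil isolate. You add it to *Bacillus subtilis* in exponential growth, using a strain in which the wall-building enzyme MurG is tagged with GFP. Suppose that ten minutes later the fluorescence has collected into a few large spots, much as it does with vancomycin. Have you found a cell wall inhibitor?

Spots like these arise in more than one way. Vancomycin and nisin produce them while stalling wall synthesis. Valinomycin, a depolarizing ionophore, produces them while synthesis continues, most likely by bunching up the fluid membrane regions where MurG lives. So watch the machinery work. Photograph GFP-MreB twice, 30 seconds apart, and overlay the pictures, considering only unclustered protein at the membrane. It freezes under vancomycin and nisin, and keeps moving under valinomycin. Check depolarization with both DiSC3(5) and GFP-MinD. Credit your soil compound with stalling wall synthesis only if MreB stops.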